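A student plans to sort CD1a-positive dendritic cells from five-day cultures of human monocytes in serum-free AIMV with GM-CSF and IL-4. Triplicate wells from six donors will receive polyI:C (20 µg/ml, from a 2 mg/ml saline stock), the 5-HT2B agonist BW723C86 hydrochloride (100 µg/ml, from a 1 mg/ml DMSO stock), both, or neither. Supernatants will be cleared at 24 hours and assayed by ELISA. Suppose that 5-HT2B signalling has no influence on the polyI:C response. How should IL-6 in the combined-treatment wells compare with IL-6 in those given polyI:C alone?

Let's write down what actually goes into the two wells we are comparing. Both get polyI:C, diluted a hundredfold from saline, which adds a harmless 1% by volume. The combined well also gets BW723C86, and reaching 100 µg/ml from a 1 mg/ml stock is only a tenfold dilution. That leaves the cells in 10% DMSO for 24 hours, while the polyI:C-only well, as described, has none.

Is that enough to matter? We normally keep DMSO at roughly 0.1 to 0.5% for primary cells, and a few percent can already suppress cytokine production. Ten percent is about 1.4 molar, a concentration used for freezing cells. Over a day at 37 °C, we should expect badly disturbed membranes, impaired protein synthesis and extensive death. IL-6 must largely be made after stimulation, so dying cells won't release a store that makes up the loss.

Would the agonist-only wells let us cancel this out? They contain the same DMSO, but unstimulated cells make little IL-6, so there is almost nothing to suppress. Those wells could look reassuringly like the untreated ones. Pairing within donors doesn't help either, because every donor gets the same imbalance.

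We also have roughly 300 µM drug, far above what the receptor needs. That could cause off-target inhibition even with matched solvent, although here the DMSO alone is enough to decide the outcome.

So we should expect IL-6 to be much lower in the combined wells, possibly near background, even though 5-HT2B has no influence. To test the receptor, we should make a stock that keeps final DMSO at or below 0.1%, match that in every well, and titrate the agonist from nanomolar to low micromolar concentrations. A 10 mM stock, for example, gives 10 µM at that solvent level. We should also measure viability at 24 hours.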